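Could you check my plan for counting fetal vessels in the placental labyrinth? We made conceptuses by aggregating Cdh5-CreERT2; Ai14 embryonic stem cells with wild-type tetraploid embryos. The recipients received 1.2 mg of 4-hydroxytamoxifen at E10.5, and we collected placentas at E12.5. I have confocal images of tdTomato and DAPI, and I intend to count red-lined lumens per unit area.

Your plan is sound. When the whole conceptus carries both alleles, this pulse also labels sinusoidal giant cells and syncytiotrophoblast layer I, though not layer II, so maternal spaces acquire red borders. Your trophoblast, however, comes from the wild-type tetraploid embryos and has neither Cre nor reporter. The stem cells supply the fetal endothelium.

Go ahead and count red-lined lumens as fetal vessels, ignoring free labeled blood cells. Sample fields systematically, divide the count by the labyrinth area examined, and report one value per placenta, with your usual check of endothelial labeling efficiency.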